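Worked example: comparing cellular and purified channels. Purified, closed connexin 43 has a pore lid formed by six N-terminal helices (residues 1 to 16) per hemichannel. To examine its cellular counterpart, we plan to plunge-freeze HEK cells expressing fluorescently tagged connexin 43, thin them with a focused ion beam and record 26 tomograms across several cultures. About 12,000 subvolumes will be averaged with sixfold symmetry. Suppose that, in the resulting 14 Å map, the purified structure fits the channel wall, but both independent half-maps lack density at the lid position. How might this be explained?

The comparison sets an atomic model against a much blurrier map, so the first question is whether blurring alone could hide the lid. A single 16-residue helix would not be resolved at 14 Å, but six together contain 96 residues, roughly 11 kDa. That is equivalent to a compact body roughly 30 Å across, concentrated in an otherwise solvent-filled pore. An ordered lid should therefore appear as a plug or constriction even when its helices merge. Resolution would have to be considerably worse locally to erase it, which is unlikely beside a well-fitted wall. Filtering the purified model to 14 Å with and without residues 1 to 16 would make the comparison direct.

Averaging also treats the wall and lid differently. A rigid wall reinforces itself across subvolumes, whereas mobile helices smear out, and both half-maps would share that loss. Sixfold symmetry would preserve a sixfold lid present in most channels, so it cannot explain away the result. It could, however, conceal a closed minority or a mixture of helix positions.

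The molecules and their surroundings differ too. The cellular protein carries a tag, which would be a serious concern at the N-terminus, although the usual C-terminal placement is far from the lid. Purification, meanwhile, replaces the native membrane and removes cellular partners, and detergent or lipid entering the pore can stabilise a particular helix arrangement.

The likeliest explanation is a real conformational difference: most of the cellular channels do not hold their N-terminal helices in the ordered lid position seen after purification. The helices probably lie against the pore wall, where they would merge with it at 14 Å, or are mobile. This is compatible with an open channel and with purification favouring the closed state, although demonstrating conduction would require dye transfer or electrical measurements.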